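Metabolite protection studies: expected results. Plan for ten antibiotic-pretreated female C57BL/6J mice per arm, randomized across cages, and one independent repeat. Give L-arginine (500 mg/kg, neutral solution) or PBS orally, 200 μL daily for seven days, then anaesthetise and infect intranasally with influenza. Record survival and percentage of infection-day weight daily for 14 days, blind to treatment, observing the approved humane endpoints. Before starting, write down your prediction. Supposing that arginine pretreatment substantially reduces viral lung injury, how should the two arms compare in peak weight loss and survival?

Weight loss after influenza largely reflects reduced eating and drinking during illness, and severe lung injury drives both that loss and death. Less injury should improve both readouts unless the treatment or handling imposes a comparable cost.

The first candidate is the dosing itself. A 20 g mouse receives 10 mg of arginine in 200 μL, or about 0.3 M. Neutralization removes the alkalinity of the free base, leaving a somewhat hypertonic solution that could briefly loosen stools. However, the volume is small, and the dose is below the few tens of milligrams eaten daily in chow, as a rough estimate. To mask substantial protection, dosing would need to cause sustained illness or weight loss of several percent, which is unlikely. It also ends before infection, and weights are referenced to infection day. Comparing absolute weights on that day would reveal any unexpected deficit.

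The remaining steps also have side effects. Antibiotics alter antiviral immunity and can enlarge the caecum, oral dosing causes stress, and anaesthesia influences how deeply the inoculum is inhaled. All are shared between randomized arms, so they should affect overall severity or scatter without favouring either. The PBS supplies only a trivial salt load.

Humane endpoints cap the measurable weight loss, and removing the sickest controls makes the surviving group's mean look better. This can narrow the apparent gap, but is unlikely to reverse it when each animal's lowest weight is used and euthanasia counts as a survival event.

The prediction is that arginine-treated mice will show smaller peak weight loss, with the nadir roughly around days 7–9, earlier recovery and higher 14-day survival than PBS controls. The survival difference requires a challenge that brings an appreciable fraction of controls to the endpoint. With a milder challenge, both arms will survive and protection will appear in weight alone.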